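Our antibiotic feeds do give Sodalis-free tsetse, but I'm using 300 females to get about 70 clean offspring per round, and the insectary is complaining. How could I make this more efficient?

The biggest saving is to breed from the clean offspring and stop making them afresh each round. Sodalis is mainly inherited from the mother, so a clean line can be maintained on plain blood. Your 70 should include about 35 females, enough to start one, although growth will be slow.

This depends on keeping Wigglesworthia. Ampicillin and tetracycline remove it and leave the daughters infertile, so if you use either, switch to streptozotocin. If you already use that, check the dose: 2.5 µg/ml or more can shrivel the ovaries and limit each mother to one larva, even with Wigglesworthia intact. Use 0.5 µg/ml, freshly prepared, in every feed. That suits morsitans on horse blood, so otherwise pilot 0.25, 0.5 and 1 µg/ml with 25 females each through at least two cycles.

Mate clean females at three to four days old with clean males at least a week old, since fathers can transmit Sodalis too. Keep pupae by mother, test her by qPCR after two or three larvae, and pool only negative families. Give them their own membranes and screen every generation. Allow six to nine months before harvesting many, with smaller treatment rounds to bridge the gap.

If you need first-generation flies, see where you lose them. If pupae are scarce (untreated females should give about two each by day 45), lower the dose. If pupae are plentiful but infected, treat from the first meal and screen by deposition week, including the earliest pupae. Later larvae tend to be cleaner, so if they are still breeding, keeping fewer mothers for 60 to 80 days may give you the same yield.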